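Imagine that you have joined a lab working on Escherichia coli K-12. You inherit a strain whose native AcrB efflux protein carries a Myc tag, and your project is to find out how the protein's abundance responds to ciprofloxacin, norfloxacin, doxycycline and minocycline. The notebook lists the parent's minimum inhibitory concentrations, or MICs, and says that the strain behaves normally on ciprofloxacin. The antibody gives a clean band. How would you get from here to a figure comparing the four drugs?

A rushed figure could label a drug a poor inducer when you had merely stopped the cells growing. A tag can be harmless against one antibiotic and reduce resistance to its close cousin eightfold. In that case, a quarter of the parent's MIC is double what it takes to inhibit your strain. This warning rests on one tag on a different protein, so it tells us what is possible without telling us the odds.

Your first and biggest job, then, is to put three strains side by side on every drug: parent, tagged and knockout. Take the tagged strain in doubling steps from the knockout's MIC to twice the parent's. If you are short of room, centre fourfold under the parent and go down to at least 32-fold under it.

Second, do two divisions per drug. Parent over tagged tells you what you lost. Tagged over knockout tells you what you kept. One doubling remains unresolved until you see it again.

Third, ask what the strain is for. You want to watch expression, so you can live with a partial loss as long as clear protection remains on all four drugs. Something like eightfold is encouraging, though it is no established threshold. Near the knockout, or for measuring native activity, you need another construct.

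Fourth, dose according to the tagged strain's MICs. Run a series reaching down to around one percent, with both growth curves and blots, because each drug may have its own induction window.

Fifth, judge any mutants you make against the tagged strain they came from, and publish the tag's cost drug by drug.

Finally, remember that an impaired protein may change the dose at which cells respond. To claim native dose dependence, check the transcript in the untagged parent.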